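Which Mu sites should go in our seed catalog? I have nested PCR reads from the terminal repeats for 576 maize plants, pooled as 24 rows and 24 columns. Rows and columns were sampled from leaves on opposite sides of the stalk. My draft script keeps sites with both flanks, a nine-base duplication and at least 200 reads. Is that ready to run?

That script would throw away many heritable insertions. Every junction amplifies with its own efficiency, so even deep sequencing can leave something like a quarter of real sites one-ended, and read count says little about genotype. What repeats is the same insertion's recovery across pools. Shift reverse-read starts eight bases left, sum whichever ends appear, and normalize for pool depth. Keep sites just clearing background or better in exactly one row and one column. Since your leaves came from opposite sides, somatic events should reach only one axis. Confirm some weak and one-ended calls in progeny.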